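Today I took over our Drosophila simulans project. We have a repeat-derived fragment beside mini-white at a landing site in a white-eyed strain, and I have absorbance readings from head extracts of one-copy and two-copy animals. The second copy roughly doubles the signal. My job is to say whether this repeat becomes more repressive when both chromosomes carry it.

I cannot treat doubling as neutral. In melanogaster, mini-white by itself can greatly exceed that at some sites, and I do not know how it behaves in simulans. I need the repeat-free reporter at our site, with both zygosities of both lines matched for age and sex. I will divide the repeat line's one-copy/two-copy pigment ratio by the repeat-free line's, propagating the four uncertainties. A result clearly above 1 would indicate pairing-sensitive silencing here. Until I have that line, I can report only the absorbances.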